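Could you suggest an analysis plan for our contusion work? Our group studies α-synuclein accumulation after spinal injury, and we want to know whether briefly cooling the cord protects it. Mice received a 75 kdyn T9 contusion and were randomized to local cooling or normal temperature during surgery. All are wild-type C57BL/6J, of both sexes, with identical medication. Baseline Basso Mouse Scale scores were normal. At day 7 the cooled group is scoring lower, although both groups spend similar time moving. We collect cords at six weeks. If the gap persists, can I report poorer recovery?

The usual approach is to compare drug-free Basso Mouse Scale (BMS) curves, and its flaw is that a low score cannot distinguish lost circuits from surviving circuits that lack drive. That matters when dopamine signalling is altered. Constitutive α-synuclein knockouts, for example, can trail controls by about two points despite better axon sparing and normal activity. For those animals, you would score both genotypes before and 15 minutes after a D1/D5 agonist to see whether the deficit reverses.

Your mice, however, are randomized wild types of one strain on the same medication. You are measuring α-synuclein without removing it, so neither group brought a hidden weakness in dopamine release to the injury. Go ahead with the standard plan.

1. Check the impactor's force and displacement records for comparable injuries. Apply your predefined exclusions without looking at group labels.
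2. Keep the baseline and early scores, and continue drug-free scoring weekly through day 42. Use the same blinded raters at a consistent time of day.
3. Record whether each mouse reaches plantar stepping, meaning a BMS of at least 4. A small numerical difference can matter a great deal around that threshold.
4. Fit a repeated-measures model with treatment, day and their interaction, treating the mouse as the experimental unit. Report the group difference with its confidence interval.
5. Assess protection separately in coded sections. Measure spared white matter, and count axons and neurons out to about 600 µm from the epicentre, since counts can differ when area does not.
6. Examine the outcomes by sex, because pooling could hide an effect confined to males or females.

If the cooled mice remain behind and the interval supports a difference, report poorer locomotor recovery under this cooling protocol. You do not need an agonist challenge to draw that conclusion.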